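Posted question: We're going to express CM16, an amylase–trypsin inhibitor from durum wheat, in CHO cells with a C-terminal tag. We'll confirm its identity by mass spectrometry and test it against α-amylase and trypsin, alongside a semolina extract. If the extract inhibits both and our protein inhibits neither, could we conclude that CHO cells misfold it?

Accepted answer: You might fear having purified the wrong protein, but mass spectrometry will settle that.

The trouble is using a whole extract's behaviour as the standard for one recombinant constituent. A lone subunit may fail such a test because of missing partners, a tag or glycosylation, as well as through bad folding. Your semolina contains many inhibitors and their complexes, so the contrast could make you abandon a perfectly good expression system.

You couldn't conclude misfolding. Related wheat proteins, namely CM3 from human cells and 0.19, CM1 and CM3 from Pichia, reportedly lack both activities; misfolding is a likely reason for the Pichia proteins, but the cause is unsettled for the human-cell one. Human-cell CM3 nevertheless inhibits α-glucosidase, its best-supported functional test. That evidence is slim and may not extend to your subunit or host.

Examine structure separately by circular dichroism. For function, titrate fresh CM16 against yeast α-glucosidase at pH 6.8, with acarbose and a mock CHO purification as controls. Adopt that assay only if inhibition increases with dose and is absent from the mock.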